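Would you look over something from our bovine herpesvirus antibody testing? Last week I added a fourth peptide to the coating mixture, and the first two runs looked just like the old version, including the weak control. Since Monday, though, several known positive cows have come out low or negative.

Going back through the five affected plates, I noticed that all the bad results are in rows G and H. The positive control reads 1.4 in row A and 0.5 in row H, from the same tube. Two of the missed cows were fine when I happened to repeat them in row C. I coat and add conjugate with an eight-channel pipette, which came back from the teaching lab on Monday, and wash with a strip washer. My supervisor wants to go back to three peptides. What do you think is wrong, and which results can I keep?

I think the two pipette channels serving G and H are underdelivering, probably through damaged seals or loose tip cones. The trouble began when the pipette came back, and the same control reads differently by position. The fourth peptide is in every row and worked for two runs, so removing it wouldn't fix this. The next suspect is the washer, if the same nozzles always serve those rows.

Draw up dye with fresh tips and look for low levels or drips, then weigh several deliveries from each channel. At 100 µL, water should weigh about 100 mg, within roughly 2 percent. Check that the washer fills and empties evenly too. If neither is obvious, coat two strips with a trusted pipette, put positive control in every well, and add conjugate with the suspect pipette, reversed for one strip. If the low readings move to A and B, have the pipette serviced. If they stay in G and H, clean the washer pins and compare with hand washing.

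Discard all G and H results from the five plates and retest those animals, including apparent positives, and withdraw any negatives already reported. You can keep A to F provided those channels pass, the pipette was always held the same way round, and valid controls in those rows meet your acceptance criteria. If a G or H control contributed to the cutoff or sample-to-positive ratio, recalculate if your procedure allows it, or repeat the plate. Repeat borderline results as well. The two cows that recovered in row C count as positive if that run passes the same checks, and last week's runs can stand.

Set aside any unused plates coated with that pipette since Monday, because a good pipette won't rescue an undercoated well. Before resuming, run the weak control down all eight rows of a freshly coated plate. Adding a few three-peptide strips alongside will give your supervisor a direct comparison.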